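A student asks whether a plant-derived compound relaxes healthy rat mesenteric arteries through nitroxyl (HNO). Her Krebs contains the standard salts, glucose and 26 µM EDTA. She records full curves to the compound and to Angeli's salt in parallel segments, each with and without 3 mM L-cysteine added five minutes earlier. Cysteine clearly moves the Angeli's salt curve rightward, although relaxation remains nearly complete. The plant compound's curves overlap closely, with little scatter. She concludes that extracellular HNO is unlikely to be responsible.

**Question 1. When would overlapping curves be misleading, and does that apply here?**

They are uninformative in chelator-free Krebs without a working positive control. In that buffer, 3 mM cysteine added only minutes before can fail to inhibit a known HNO donor in healthy rat mesenteric arteries, even while it works in diabetic ones. Copper-driven conversion of HNO to nitric oxide (NO) is the suspected, unproven cause. EDTA restores inhibition. Her buffer already contains it, and her Angeli's salt response shows that the amount suffices. She can read her curves in the ordinary way.

**Question 2. How should she analyse them?**

She should fit pEC50 and maximal relaxation for each agent under both conditions. Subtracting the pEC50 with cysteine from the control value gives ΔpEC50, and 10^ΔpEC50 gives the fold shift. She should report ΔpEC50 and the difference in maximum with confidence intervals. A move to the right or a fall in maximum is sufficient for inhibition, so the nearly complete relaxation to Angeli's salt does not undermine her control. For the plant compound, narrow intervals around zero on both measures would confirm that there is no meaningful inhibition.

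**Question 3. Does her conclusion stand, and what could she do next?**

It stands. Inhibition of Angeli's salt alone argues against extracellular HNO as her compound's mediator, and no repeat is needed. Inhibition of both would have supported HNO without proving it, whereas inhibition of neither would have meant a failed assay.

To investigate NO, she can apply 100 µM hydroxocobalamin for 15 minutes before dosing, expecting about a four- to eightfold shift for the reference donor DEA/NO. ODQ suppresses responses to both NO and HNO, so it would not identify either. If she later adds a disease group, it will need its own Angeli's salt control.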